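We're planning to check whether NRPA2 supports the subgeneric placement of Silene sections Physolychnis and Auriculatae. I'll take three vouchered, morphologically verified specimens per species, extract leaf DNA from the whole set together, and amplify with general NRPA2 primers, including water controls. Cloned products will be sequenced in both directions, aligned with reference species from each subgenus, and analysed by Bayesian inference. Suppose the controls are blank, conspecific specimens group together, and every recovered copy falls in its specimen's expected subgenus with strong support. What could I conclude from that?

If this conclusion turned out wrong despite clean blanks, where would I look? My first thought is DNA passing between specimens, since they are extracted together and general primers will amplify any Silene template. A water control cannot see contamination confined to one sample tube, and cloning can recover a minor contaminant. But transfer between subgenera would normally put a copy in the unexpected subgenus, and none appears. Transfer within a subgenus would leave the placement unchanged. To manufacture this agreement, foreign DNA from just the expected subgenus would have to replace the true template in all three specimens of a species, while preserving the grouping by species. That is very unlikely.

My second thought is a copy that never reached the alignment. Primer mismatches or limited clone sampling could hide a divergent homoeologue or paralogue, which is conceivable because these sections include polyploids. This limits any claim that no other copies exist. To overturn the placement, though, the missed copies would have to represent the main ancestry while every recovered copy, across all specimens, happened to agree with the existing classification. Nothing here suggests that.

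So I would conclude that NRPA2 supports the expected subgeneric placement of the sampled species, with Physolychnis in subgenus Behenantha and Auriculatae in subgenus Silene, and that the recovered copies give no evidence of gene exchange between the subgenera. I would report this as support from one nuclear locus, with the number of clones examined per specimen. It does not exclude hybridisation within a subgenus or a different history at other loci, but it answers the question you set.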